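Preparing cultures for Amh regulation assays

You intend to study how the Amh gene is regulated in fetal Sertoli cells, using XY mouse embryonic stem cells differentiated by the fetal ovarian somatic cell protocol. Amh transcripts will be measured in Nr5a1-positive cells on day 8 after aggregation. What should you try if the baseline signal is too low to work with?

Suspect cell fate. This protocol makes even XY cells female-like, with incomplete Amh induction, and boosting FGF9 does not notably help. Leave CHIR99021 at 14 μM for the first two days, since Nr5a1 induction requires early WNT activation. On day 4, add the WNT inhibitor IWR1 at 20 μM, with 20 ng/mL BMP4 and 2 ng/mL FGF9, and run a vehicle control. On day 8, expect more Nr5a1-high, Sox9-high cells, higher Amh and lower Foxl2 than with vehicle. If these changes are absent, check Nr5a1 induction and the dose. Otherwise, use IWR1-treated cultures for your assays.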